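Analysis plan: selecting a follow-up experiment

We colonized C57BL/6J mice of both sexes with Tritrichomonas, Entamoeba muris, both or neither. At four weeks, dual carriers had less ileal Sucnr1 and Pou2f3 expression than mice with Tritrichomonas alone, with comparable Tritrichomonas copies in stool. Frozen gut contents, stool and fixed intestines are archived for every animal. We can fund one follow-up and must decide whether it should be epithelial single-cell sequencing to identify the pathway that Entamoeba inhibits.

Quantify Tritrichomonas in the archived cecal contents before committing to sequencing. The proposal assumes that both groups received an equal stimulus, which stool cannot establish. Cecal burden can fall without a change in fecal copies, and tuft transcripts follow the cecal value. Sequencing could therefore just describe a less stimulated epithelium.

1. We will match cecal, stool and distal ileal samples by mouse across all four groups. We will not rely on ileal contents, which amplify unreliably, or on cecal succinate, which can remain high despite a weaker response.
2. DNA will be extracted from about 150 mg of material, with bead-beating on either side of five minutes at 95°C.
3. Each protist will be assayed by ribosomal DNA qPCR against purified amplicon diluted from 10⁷ copies. Standard copies/µL = (ng/µL × 6.022 × 10¹⁴)/(660 × length in base pairs). Results will remain in copies because genome content varies with life stage.
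4. Each transcript will be plotted against cecal and stool burdens separately, then modeled on cecal burden, group and sex.
5. DCLK1-positive cells will be counted along whole distal intestinal rolls. Sexes will be examined separately, since females may mainly gain cells and males gut length.
6. Host responsiveness will be tested in additional mice given 100 mM succinate in drinking water for four weeks, with or without Entamoeba. Preserved hyperplasia would argue against a complete block, although this dose could conceal partial inhibition.

Sequencing will proceed if dual carriers show lower expression at comparable cecal burdens. If they have lower burdens and share the same line, we will report that association and fund work on competition between the protists.

This rule rests on limited correlational evidence, which step 4 checks in our cohort. Reduced ileal succinate, microbiota changes and suppression will remain possible, and genus-level qPCR cannot separate succinate secretors from nonsecreting species or pseudocysts.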